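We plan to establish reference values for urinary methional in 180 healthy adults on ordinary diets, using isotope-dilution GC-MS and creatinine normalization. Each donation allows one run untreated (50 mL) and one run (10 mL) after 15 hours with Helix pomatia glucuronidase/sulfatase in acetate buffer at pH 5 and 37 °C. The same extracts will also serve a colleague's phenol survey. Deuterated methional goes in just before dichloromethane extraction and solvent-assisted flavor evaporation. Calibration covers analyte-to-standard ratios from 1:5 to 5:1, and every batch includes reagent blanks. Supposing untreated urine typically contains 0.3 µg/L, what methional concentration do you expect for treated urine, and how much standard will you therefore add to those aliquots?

At 0.3 µg/L, the untreated 50 mL contains 15 ng of methional. If incubation changed nothing, the treated 10 mL would contain 3 ng, and a matching 3 ng spike would cover 0.06–1.5 µg/L. Methional has no hydroxyl group to form an ordinary glucuronide or sulfate, so deconjugation alone gives little reason to expect more. Some could evaporate or oxidize before the standard arrives, although closed vessels and mild conditions should limit that loss.

Formation could have a much larger effect. Urine contains methionine at roughly milligram-per-liter levels, thousands of times the methional concentration. Methionine yields methional through Strecker-type and oxidative reactions, and the Helix preparation is a crude digestive mixture whose side activities have 15 warm hours to contribute. Converting just 0.1% of 2 mg/L methionine adds 1.4 µg/L, already exceeding the range of a 3 ng spike. Converting 1% adds 14 µg/L.

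Reagent blanks would reveal methional from the enzyme preparation itself, but they lack the urinary precursors. Isotope dilution corrects extraction losses while counting newly formed methional as analyte. The survey could therefore produce off-scale ratios, or precise reference values for an incubation artifact. Since the phenol survey shares the hydrolyzed extracts, simply dropping the enzyme is unattractive.

Treated urine may well contain several µg/L, although that magnitude rests on a guessed conversion. A working value of 3 µg/L calls for 30 ng of standard per aliquot, covering 0.6–15 µg/L.

The risk of substantial formation is too large to scale the spike by volume alone. The provisional addition is 30 ng, to be adjusted before the main series using a few urines measured untreated and after incubation with and without enzyme. The reference values should come from untreated urine, with treated results reported as dependent on the procedure.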